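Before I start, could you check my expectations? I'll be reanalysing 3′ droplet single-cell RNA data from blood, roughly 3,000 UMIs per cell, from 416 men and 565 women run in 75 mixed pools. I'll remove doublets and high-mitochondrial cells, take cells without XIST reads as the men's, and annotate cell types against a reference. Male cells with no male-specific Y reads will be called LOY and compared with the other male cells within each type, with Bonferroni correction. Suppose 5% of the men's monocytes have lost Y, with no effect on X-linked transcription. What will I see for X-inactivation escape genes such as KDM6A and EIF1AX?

Consider a woman's monocyte entering a mixed pool. Throughout the draw, waiting and loading, it keeps its inactive X and transcribes KDM6A and EIF1AX from both copies. Handling may induce stress genes, but is unlikely to alter that dosage. At lysis, however, only about 3,000 of its transcripts are counted, and its nuclear XIST is easily missed. As a healthy singlet it passes the filters. Lacking XIST reads it becomes male, and lacking a Y it becomes LOY.

For such cells to be a small minority of LOY calls, XIST would have to be missed in under 1% of female monocytes. Tens of percent is more realistic. With equal yields per donor and a rough 30% dropout, every 100 male monocytes bring five true LOY cells and about 41 female impostors. Shallow male cells that miss Y reads dilute this mixture, but are unlikely to erase its female signature.

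KDM6A and EIF1AX will therefore probably appear upregulated in LOY cells, roughly 1.2- to 1.5-fold, and may well survive Bonferroni correction. This would mimic compensation despite no true effect. Cells should first be assigned to donors by genotype, with LOY then called only in confirmed men and compared at matched depth. The increase should then disappear.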